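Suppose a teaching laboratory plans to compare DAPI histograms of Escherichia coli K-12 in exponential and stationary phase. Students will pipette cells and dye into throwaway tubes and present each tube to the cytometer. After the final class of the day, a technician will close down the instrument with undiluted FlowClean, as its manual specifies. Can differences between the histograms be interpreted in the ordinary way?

A histogram reflects the cells and everything they encounter before detection. Where staining takes place in a freshly cleaned chamber, that history includes the wash. Thus, on an OC-300, between-sample FlowClean is diluted to 1%, since 10% or neat cleaner slightly changes live Kocuria rhizophila fingerprints.

Now trace the students' cells. They pass from culture to new tube to cytometer. Cleaner enters none of their preparation vessels and never runs between their samples, so the reason for diluting it is absent. Interpret the histograms normally and keep the undiluted shutdown clean.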